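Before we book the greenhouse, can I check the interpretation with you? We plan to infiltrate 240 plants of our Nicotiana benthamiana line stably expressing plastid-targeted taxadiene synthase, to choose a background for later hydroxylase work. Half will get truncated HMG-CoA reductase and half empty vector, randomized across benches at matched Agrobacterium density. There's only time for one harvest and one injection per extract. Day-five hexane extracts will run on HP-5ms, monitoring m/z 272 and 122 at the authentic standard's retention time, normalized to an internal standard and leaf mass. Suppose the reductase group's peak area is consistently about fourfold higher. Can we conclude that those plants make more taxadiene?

It depends on where the extra carbon goes. Truncated HMG-CoA reductase raises cytosolic isoprenoid supply, whereas your synthase uses geranylgeranyl diphosphate in the plastid, supplied mainly by the MEP pathway. Some precursor crosses between compartments, so a real increase is possible. But much of the added flux should end up in squalene, sterols and other cytosolic products, potentially including diterpenoids, and hexane will collect many of these along with taxadiene.

Some alternative explanations are easy to set aside. Randomization and matched inocula cover bench and infection effects. Water loss could inflate a signal per leaf mass, but fourfold would require obviously shriveled tissue. The internal standard should largely correct for handling and injection losses. Extra lipid might help leaves retain taxadiene, so strictly you are measuring accumulation, though that is useful for hydroxylase work too.

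On the column, squalene and sterols elute much later and sesquiterpene hydrocarbons earlier. Other diterpenes are harder to dismiss. Any C20H32 isomer has a molecular ion at 272, and diterpene alcohols can give that ion by losing water. A strong 122 at the right retention time is good evidence for taxadiene, but these two ions offer only a limited check for an overlapping compound. Your standard shows where taxadiene elutes, and your empty-vector plants cannot show what else appears there when the reductase is active. Such an interference would be consistent across all 120 treated plants, and you could not reinject to investigate it.

I would therefore book the greenhouse with two small changes. Infiltrate a few wild-type plants with the reductase, to see whether the peak appears without the synthase. Also acquire full scans alongside the selected ions in the same injection, so you can compare spectra and ion ratios with the standard.

Coelution is not the likeliest explanation, but it is a credible risk for a result that runs against the compartmentation. If the wild-type window is empty and the enlarged peak matches the standard, you can conclude that those plants accumulate more taxadiene.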